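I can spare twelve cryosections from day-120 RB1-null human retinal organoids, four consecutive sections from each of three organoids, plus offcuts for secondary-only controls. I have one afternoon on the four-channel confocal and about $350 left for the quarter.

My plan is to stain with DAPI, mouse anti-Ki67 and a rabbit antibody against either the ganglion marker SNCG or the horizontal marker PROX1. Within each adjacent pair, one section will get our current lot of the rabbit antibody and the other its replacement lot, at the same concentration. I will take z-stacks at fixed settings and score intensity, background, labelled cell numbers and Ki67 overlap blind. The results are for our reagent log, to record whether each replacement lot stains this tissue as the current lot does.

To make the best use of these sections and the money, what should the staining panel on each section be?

Four sections per organoid gives me one adjacent pair for SNCG and one for PROX1, so each replacement lot gets three paired comparisons. That uses all twelve sections and three channels. The question is whether anything useful belongs in the fourth.

Putting SNCG and PROX1 together would double the comparisons, but both are rabbit antibodies and the secondary could not tell them apart. Conjugating them directly would change the very reagents I am trying to test.

An extra lineage marker is more tempting. PROX1 is not confined to horizontal cells, and in RB1-null tissue, Ki67 overlap could reflect either progenitors or differentiating cells that have failed to leave the cycle. That would matter if I were claiming which cell type proliferates. But the log only needs to say whether two lots stain alike, and neighbouring sections should contain much the same mixture of cells, whatever their identity. A lot with new off-target binding should show itself through background, cell counts, staining location or altered Ki67 overlap.

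Ganglion cells tend to dwindle by day 120, so SNCG counts could be low and noisy. Another marker would not supply more of them, though, and I can still compare brightness and background on those present. The current lot will show whether each pair has anything to detect. If both sections are blank, I will log that pair as uninformative.

Matched concentrations, fixed settings and blind scoring deal with the obvious ways of creating a false difference, while the offcuts cover secondary binding and autofluorescence. The tissue is human, so the mouse primary brings no problem with endogenous mouse immunoglobulin. Three pairs will not establish fine equivalence, but I am fairly sure they will expose a change large enough to matter at the bench.

I will keep the panel as planned: DAPI, mouse anti-Ki67 and one rabbit antibody per section, with an SNCG pair and a PROX1 pair from each organoid. The fourth channel stays empty and the $350 stays in the budget.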